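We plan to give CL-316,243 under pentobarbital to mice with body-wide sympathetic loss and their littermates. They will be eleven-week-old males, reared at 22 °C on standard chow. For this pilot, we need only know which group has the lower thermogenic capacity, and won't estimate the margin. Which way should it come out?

A lesion affecting several systems can make one of them look worse than it is. In mice like yours, pentobarbital can blunt the response even when brown fat is normal, probably because their circulation and breathing cannot keep up. To give a false ranking, however, that bias would need mutants whose true capacity equaled or exceeded the controls'.

At 22 °C, controls recruit brown fat through their sympathetic nerves, and your mutants cannot. There is a real tissue difference, and anesthesia would only widen it in the same direction.

Expect the sympathectomized mice to be lower. Run the assay as planned, subtract each animal's baseline, and report the ranking for mice reared at that temperature.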